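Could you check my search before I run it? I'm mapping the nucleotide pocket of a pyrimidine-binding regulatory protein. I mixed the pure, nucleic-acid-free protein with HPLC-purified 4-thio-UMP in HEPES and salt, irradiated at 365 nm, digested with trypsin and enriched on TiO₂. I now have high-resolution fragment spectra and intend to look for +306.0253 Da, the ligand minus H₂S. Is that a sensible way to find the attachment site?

A hasty answer would give your ligand a phosphate it never had. When thiouridine-labelled RNA is crosslinked, cut with nuclease P1 and enriched on TiO₂, a nucleotide with two phosphates (+385.9916 Da) can dominate and must be searched. You supplied a pure mononucleotide, with no RNA backbone or phosphate donor to provide another.

Go ahead with +306.0253 Da. Make it cleavable, permit any residue and at least two missed cleavages, and filter at a 1% false discovery rate. Then assign the site from fragment ions that bracket it.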